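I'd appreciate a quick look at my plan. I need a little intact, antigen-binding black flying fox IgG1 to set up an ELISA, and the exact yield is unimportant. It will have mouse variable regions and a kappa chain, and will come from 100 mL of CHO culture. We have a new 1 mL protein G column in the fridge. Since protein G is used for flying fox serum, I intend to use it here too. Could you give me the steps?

Your plan is sound. Reasoning from serum causes trouble when it leads someone to reject protein A needlessly. Serum IgG from this family can prefer protein G, but the recombinant IgG1 you describe purifies on both. Protein A would be my default if you were buying resin, and I would compare small columns of each for an unfamiliar Fc. You already own a column that gives intact, antigen-binding antibody in this format, and that is all you need.

1. Spin out the cells and filter the supernatant so that debris cannot block the column. Keep a small sample of this load.
2. Rinse out the storage solution and equilibrate with five to ten column volumes of a neutral buffer such as PBS.
3. Make sure the supernatant is near neutral pH, then load it at the supplier's recommended flow rate, staying within capacity. Refrigerate the flow-through in case you want to reload it.
4. Wash with about ten column volumes of the same buffer, or until absorbance at 280 nm settles at baseline.
5. Elute with 100 mM glycine, pH 2.7, collecting 0.5 mL fractions. Put 1 M Tris, pH 9, in the tubes beforehand, using a volume that brings a trial portion of eluent to about neutral. Re-equilibrate the column promptly.
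6. Pool the protein-containing fractions, exchange them into PBS and measure the concentration.
7. Run the load, flow-through and pool on a reducing gel. The pool should show a heavy chain near 50 kDa and a light chain near 25 kDa. If you have a size-exclusion column, expect the antibody to elute where human IgG1 does.
8. Titrate the antibody against your antigen, alongside uncoated wells, to find a working dilution for the ELISA.

Buying a second resin or running a comparison would add nothing that this job requires. Go ahead with the protein G column you have.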